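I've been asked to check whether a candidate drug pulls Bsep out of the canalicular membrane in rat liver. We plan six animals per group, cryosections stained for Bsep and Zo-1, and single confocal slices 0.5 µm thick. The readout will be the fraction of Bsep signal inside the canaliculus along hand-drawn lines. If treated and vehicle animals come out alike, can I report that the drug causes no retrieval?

That fraction relies on a thin sample through the middle of a partly hollow structure. Such a sample catches material in some places and gaps in others, so its value reflects where the cut fell as well as how much is there.

My slice could cross Bsep-rich microvilli or open lumen, and a healthy canaliculus could then look as dim as a depleted one. This is probably why the inside fraction separates groups poorly. It can miss real retrieval altogether, so a null result wouldn't clear the drug.

I should measure at the tight junctions and leave the center out. I'll take perpendicular profiles 8 µm long and select them on Zo-1 alone, requiring two resolved peaks with heights within 15%. Summing Bsep over both sides, I'll call the 0.5 µm window on each peak M, the next 0.5 µm outward N, and a 1 µm window deeper in the cytoplasm F. Then I'll compare M/(N + F) with animals as replicates, and report no detectable retrieval only if that ratio holds steady with the drug while falling in a cholestatic positive control.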